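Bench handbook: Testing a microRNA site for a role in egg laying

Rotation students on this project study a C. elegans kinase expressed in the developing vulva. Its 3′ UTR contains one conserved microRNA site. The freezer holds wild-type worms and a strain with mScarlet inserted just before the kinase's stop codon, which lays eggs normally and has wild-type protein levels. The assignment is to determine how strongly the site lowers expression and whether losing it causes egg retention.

Most people would edit just the red strain and count eggs. However, mScarlet could weaken the kinase enough to hide an overexpression defect while leaving the parent normal.

1. Inject both strains to make identical deletions, because the adjacent tag cannot practically be crossed away.
2. Measure expression in tagged mutants against their parent, since fluorescence reports abundance.
3. Judge egg retention in untagged mutants against wild type, since their kinase has native activity.
4. Count eggs in tagged worms too, because masking is not a given. Milder retention despite similar derepression implicates the tag.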